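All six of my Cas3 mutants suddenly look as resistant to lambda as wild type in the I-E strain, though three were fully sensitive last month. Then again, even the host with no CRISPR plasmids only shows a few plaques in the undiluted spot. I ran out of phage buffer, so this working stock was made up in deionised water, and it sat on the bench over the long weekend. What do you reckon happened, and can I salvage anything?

Your lambda working stock has almost certainly lost most of its titre. Lambda needs magnesium to keep its head intact, and a warm weekend in deionised water is a good way to destroy it. The host without CRISPR plasmids is the giveaway: if that barely shows plaques, every strain will look resistant. This run says nothing about your mutants and gives you no reason to doubt last month's results.

To confirm it, spot tenfold dilutions of the working stock and its parent lysate on a fresh lawn of the plain host. Dilute in SM buffer, which is 50 mM Tris pH 7.5, 100 mM NaCl and 8 mM magnesium sulphate, with optional 0.01% gelatin. LB with 10 mM magnesium sulphate will also do. If the parent titres normally, just make a new working stock. If both look poor, suspect the lawn, and try a fresh culture of a known sensitive strain grown with 0.2% maltose and no glucose to induce the LamB receptor, with 10 mM magnesium in the top agar.

Adding magnesium won't revive the dead particles, but you can regrow the phage if there is no parent stock. Pick a plaque from the plain host plate into 1 ml of SM with a drop of chloroform and let it elute for an hour or two. Avoid plaques from CRISPR strains, which may be escape mutants. Plate enough for nearly confluent lysis, flood with 5 ml of SM for a few hours, then spin and filter. That usually gives around ten billion plaque-forming units per ml. Keep it at 4 degrees, with a separate master tube.

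Your strains should be fine, so restreak them from glycerol stocks and repeat with all six mutants, wild type and the plain host. Titre the phage the day before, and only score the assay if the plain host gives the expected count. You should be back on track in two or three days.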